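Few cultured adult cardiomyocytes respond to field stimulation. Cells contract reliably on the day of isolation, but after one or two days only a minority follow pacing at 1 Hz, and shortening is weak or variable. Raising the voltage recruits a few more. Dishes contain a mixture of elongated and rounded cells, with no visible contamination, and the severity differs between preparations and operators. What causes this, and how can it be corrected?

The likeliest cause is injury during isolation that only becomes apparent in culture, as damaged cells depolarize, load with calcium and round up. This fits the variation between operators, although residual contraction inhibitor is quicker to exclude.

Wash one dish, pace it in fresh Tyrode's solution and score only striated rods. Recovery after washing implicates the medium, whereas responsive rods among many rounded cells indicate a survival problem. If fresh cells also fail in that chamber, check the stimulator.

1. Isolation injury is reduced by standardizing the enzyme lot, digestion time and temperature. Cannulate promptly, triturate gently and restore calcium to about 1 mM in four or five steps over 20 minutes. Enrich by gravity settling, aim for at least 70% quiescent rods, and remove unattached cells after one to two hours on laminin.

2. BDM or blebbistatin, if present, suppresses shortening. Superfuse with inhibitor-free Tyrode's containing 1.2 to 1.8 mM calcium for 15 to 20 minutes. Blebbistatin washes out more slowly and may need a lower culture dose. Calcium transients without shortening point to this cause.

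3. Culture itself causes T-tubule loss and weaker calcium release, and mouse cells deteriorate particularly quickly. Use serum-free medium after attachment, typically MEM with albumin and ITS for mouse, or M199 with creatine, carnitine and taurine for rat or rabbit. Match the bicarbonate to the incubator CO2. Continuous low-frequency pacing can help preserve contraction in rat cells.

4. Marginal stimulation misses cells as their thresholds rise. Clean the electrodes, keep bath depth constant and use 2 to 5 ms biphasic pulses at 20 to 50% above threshold. Much higher voltages cause electrolysis and further damage.

Record rod percentage and the fraction of rods following pacing daily for each operator, which will show whose technique to adopt. If responses remain poor, measure contraction on the day of isolation or within 24 hours, always with time-matched controls.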